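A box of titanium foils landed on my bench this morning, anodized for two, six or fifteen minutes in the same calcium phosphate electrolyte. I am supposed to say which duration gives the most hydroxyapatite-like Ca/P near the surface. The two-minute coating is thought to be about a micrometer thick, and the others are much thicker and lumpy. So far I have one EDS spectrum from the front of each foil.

I could simply sort those spectra by distance from 1.67, but they aren't comparable. The beam will reach the inner oxide on the thinnest coating. Readings from the front can also sit up to about 0.5 above cross-sectional ones, with no common offset, so I might discard the best duration for looking too calcium-rich.

I'll get thin-film diffraction first, then prepare polished perpendicular sections in conductive resin and inspect their edges for damage. Each duration needs at least three separate EDS traverses at 12 kV, starting in the metal. Ten points per micrometer should suit the thin coating, and three will do for the others.

The averaging window matters most after that. I want the last 2 µm before the resin, restricted to solid material where titanium has fallen and calcium and phosphorus are steady. For the two-minute foil I'll use 0.5 µm, knowing some mixing remains. Each traverse gives one ratio, mean Ca atomic percent over mean P atomic percent.

I'll tabulate averages, spreads and the original readings, since polishing could wash out soluble calcium. The procedure is only lightly tested, so I want diffraction to back my choice.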